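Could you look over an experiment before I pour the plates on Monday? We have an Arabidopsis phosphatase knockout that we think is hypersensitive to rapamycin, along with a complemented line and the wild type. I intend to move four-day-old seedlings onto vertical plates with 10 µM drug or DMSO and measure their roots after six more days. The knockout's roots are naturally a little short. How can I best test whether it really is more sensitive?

The usual approach is to compare final lengths, but that assumes the drug works all week. Rapamycin can lose its effect on plates by the second day, possibly because it precipitates, so even a hypersensitive knockout might finish looking nearly normal. Support for this comes only from wild type on one medium, so start with a pilot.

Use fresh plates with 0.1% DMSO throughout. Tick the position of every tip on the plastic at transfer, then at the same hour each day, checking for precipitate as you go. Scan on day six and trace the intervals.

For each day, divide a genotype's average extension on rapamycin by its own average on DMSO. This also allows for your knockout's short roots. A value returning to 1 means that inhibition has ended.

Use the pilot to pick one period of active inhibition for all three genotypes, most likely the first 48 hours. In the main run, test genotype by treatment on log growth over that period, allowing for plate, and show all six days. Don't raise the dose to prolong the effect, as you may only add precipitate.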